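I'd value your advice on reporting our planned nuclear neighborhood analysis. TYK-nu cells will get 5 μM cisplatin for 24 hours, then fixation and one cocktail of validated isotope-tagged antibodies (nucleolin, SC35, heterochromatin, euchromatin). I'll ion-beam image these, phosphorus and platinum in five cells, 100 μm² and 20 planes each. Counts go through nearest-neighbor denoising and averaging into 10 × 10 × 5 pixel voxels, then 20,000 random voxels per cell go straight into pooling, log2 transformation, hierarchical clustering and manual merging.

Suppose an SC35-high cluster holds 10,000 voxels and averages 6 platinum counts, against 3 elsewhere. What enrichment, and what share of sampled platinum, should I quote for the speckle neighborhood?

Five cells at 20,000 voxels each supply 100,000 voxels, so the SC35-high cluster occupies 10% of the sample. It contains 60,000 platinum counts, against 270,000 in the other 90,000 voxels, for a total of 330,000. This arithmetic requires means on the linear count scale, with log2 values used only for clustering.

Staining and acquisition can give each cell its own brightness, and pooling without normalization preserves those offsets. A cluster of 10,000 voxels could in principle come from one bright cell. However, the offsets would have to rival the usually severalfold SC35 contrast between speckles and nucleoplasm. With one cocktail and consistent acquisition, that is unlikely, particularly because general brightness raises channels together, whereas speckles combine high SC35 with low chromatin signal. Mapping the cluster back should show discrete speckles across the five nuclei.

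Denoising removes background but can also remove real, isolated platinum counts, favoring denser regions. Creating the whole twofold difference from a uniform distribution would require losing half the signal selectively outside speckles, which a filter blind to SC35 has no reason to do. It could enlarge an existing difference, and applying the final cluster labels to unfiltered counts would show by how much.

Fixation and antibody washes also extract free or loosely held drug. Platinum coordinated to proteins and nucleic acids should largely remain, so this defines the measurement as retained platinum without undermining the comparison.

The figures to quote are a twofold enrichment over the remaining sampled voxels and about 18% of sampled platinum (60,000/330,000) in 10% of the sampled volume. Relative to the overall mean of 3.3 counts, enrichment is about 1.8-fold, so the denominator should be named. These values describe retained platinum in the SC35-high neighborhood of five fixed cells and are best shown with the individual cell values alongside.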